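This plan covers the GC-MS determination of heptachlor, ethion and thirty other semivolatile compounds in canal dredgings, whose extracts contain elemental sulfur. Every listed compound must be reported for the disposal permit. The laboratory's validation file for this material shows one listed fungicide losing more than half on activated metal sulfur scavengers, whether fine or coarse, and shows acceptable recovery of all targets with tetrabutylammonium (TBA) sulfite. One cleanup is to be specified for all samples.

Sulfur will be removed with TBA sulfite.

That choice would be premature if it rested only on the caution in EPA Method 3660B that copper powder may affect certain pesticides. In clean solvent, coarse copper granules that have been acid-activated and rinsed leave about 80–90% of heptachlor and ethion after refrigerated overnight contact, and fewer semivolatiles recover poorly than with TBA sulfite. Granules would therefore normally be tried first, subject to a check in real extract.

Here, however, a required fungicide is already known to suffer heavy loss on coarse metal as well as fine, while the alternative works for the whole list in this material. Neither cleanup spares every compound, and good recovery of the others cannot make up for an unusable fungicide result, whatever causes the loss.

Quality control will include a treated blank and triplicate extract aliquots spiked before cleanup. Recovery will be calculated after subtracting a treated, unspiked aliquot, and sulfur removal will be confirmed at m/z 64 and 256. We will proceed with TBA sulfite without further copper testing.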